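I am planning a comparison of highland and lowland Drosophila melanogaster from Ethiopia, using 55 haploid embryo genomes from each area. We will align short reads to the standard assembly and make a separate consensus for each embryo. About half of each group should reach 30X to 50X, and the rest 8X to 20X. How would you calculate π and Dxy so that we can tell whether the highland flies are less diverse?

I would base the comparison on your deep embryos and set no requirement for how many must have a call at a site. In these data, requiring all or nearly all sharply reduces diversity, because incompletely called sites are disproportionately variable. Allowing one missing embryo still loses variation.

1. Mask low-quality calls in each consensus separately.
2. For every pair, divide the differences by the number of bases called in both, including invariant bases.
3. Plot within-area distance and distance to the reference against mean depth. Repeat using only fully called sites to see what that filter costs. Read the height of the curves, since a flatter curve can be more biased.
4. Find where the unfiltered curve levels off. Shallower embryos look too similar to others, especially the reference, even when their sequences are nearly complete. Above 25X works in such flies, but let your plot set the value.
5. Replot the embryos above it, then average within areas for π and between areas for Dxy.

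A modest slope will remain. Work out how much it could contribute given the two groups' depths, and report lower highland diversity only if the gap clearly exceeds that.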